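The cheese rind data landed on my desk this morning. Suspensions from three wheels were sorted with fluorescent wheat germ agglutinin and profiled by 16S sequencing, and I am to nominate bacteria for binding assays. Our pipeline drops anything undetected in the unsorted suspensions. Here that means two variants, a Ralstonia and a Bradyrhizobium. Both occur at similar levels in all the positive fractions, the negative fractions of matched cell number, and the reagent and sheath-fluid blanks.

I should let the pipeline drop both variants and choose from the ordinary ranking. That filter costs real binders when sorting concentrates cells too scarce to detect beforehand. The sign would be a taxon recurring in positive fractions while scarce or absent in the controls, and I would culture such an organism whatever its usual habitat. My two variants are just as evident in the negative fractions and in blanks that never contained cheese. Background DNA explains them, and nothing suggests that the lectin selected them.

So I will keep taxa found in all three inputs and above 0.1% in at least two. For each wheel I will calculate f × p / u, the proportion of positive events times abundance in the positive fraction, divided by input abundance. After ranking the means and checking that they do not follow input abundance, I will grow the leaders and test whether a competing sugar reduces their staining. No extra cultures are needed.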